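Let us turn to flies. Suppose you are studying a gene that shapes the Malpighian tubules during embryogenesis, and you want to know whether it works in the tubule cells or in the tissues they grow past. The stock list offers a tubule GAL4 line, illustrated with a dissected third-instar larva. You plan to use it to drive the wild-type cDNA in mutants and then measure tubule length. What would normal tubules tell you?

Map that driver in whole embryos before you interpret any rescue. Cross the very same insertion to a fluorescent UAS reporter, keep the dosage and temperature you will use for rescue, and examine every tissue throughout the time your gene acts. A larval dissection cannot show where GAL4 was days earlier. If it was also in the embryonic mesoderm, you could be giving the tubules credit for their neighbors' work.

Worm geneticists face this with pgp-12 and glt-3. Both are called excretory cell promoters, yet their existing reporters are expressed in other embryonic tissues too. My own hunch is that a promoter loses some of its normal control when it is put into a transgene. In the worm, a workable alternative is the 785 bp T28H11.8 promoter. In your flies, the imaging will tell you whether you need an alternative at all.

If embryonic expression is confined to the tubules, accept rescue as evidence of autonomy. If it extends further, call the result consistent with action in the tubules and repeat the cross with a cleaner line.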